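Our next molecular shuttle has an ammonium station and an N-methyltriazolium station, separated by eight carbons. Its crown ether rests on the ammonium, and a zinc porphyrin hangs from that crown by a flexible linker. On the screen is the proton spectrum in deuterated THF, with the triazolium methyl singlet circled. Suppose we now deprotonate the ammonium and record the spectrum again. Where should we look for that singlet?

Look roughly 0.6 ppm downfield. Porphyrin-free shuttles would teach you to look upfield, but this molecule probably starts out folded, with its porphyrin shielding the empty triazolium. When the crown arrives, that contact is disrupted, and the shielding lost outweighs the shielding gained. So always ask what the porphyrin can touch in each state before borrowing shifts. Because the folded picture comes largely from computation, trust the sign more than the number or mechanism. To test it, switch the same shuttle without its porphyrin and see whether the reversal disappears.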